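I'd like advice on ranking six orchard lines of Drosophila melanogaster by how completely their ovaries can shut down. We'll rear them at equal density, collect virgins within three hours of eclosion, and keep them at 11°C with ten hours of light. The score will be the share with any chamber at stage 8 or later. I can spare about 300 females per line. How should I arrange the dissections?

You want the peak of a response to a condition that never lets up. Such responses commonly ebb, probably because the organism adjusts, so a final reading can miss the peak. Virologists meet this with inhibitors of acidification inside cells. Continuous treatment can leave virus yield normal while fresh addition during rapid replication slashes it, possibly because cells compensate over time.

With cold as your inhibitor, a late dissection would understate shutdown. A line that arrests deeply but resumes promptly could rank below one that never arrests well.

You also need to know something peculiar to this system, which is that yolk comes before the arrest is deepest. Expect it in roughly half of females at one to two weeks, in the fewest near three, and in about half again at six to nine without rewarming. The first yolk is probably resorbed. Don't assume that your lines share the same temporary trough.

Spend 280 females per line on weeks 0, 1, 2, 3, 4, 6 and 9, with four independent vials of ten at each. Rank the lines by their own minima, treating small gaps as unresolved, and report when each minimum falls.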